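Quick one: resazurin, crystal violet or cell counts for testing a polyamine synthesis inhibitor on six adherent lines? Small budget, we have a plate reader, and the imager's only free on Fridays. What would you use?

I'd use crystal violet. It's very cheap, works on your plate reader, and fixed plates can wait until you're ready. Polyamine depletion mostly arrests growth and can alter metabolism, so staining attached biomass is a safer measure than resazurin reduction.

Seed about 1,000 to 3,000 cells per well in 96-well plates, adjusting each line so that controls are still subconfluent at the end, and fill the outer wells with PBS. Dose the next day with eight or nine threefold dilutions in triplicate, and fix a spare plate then as your baseline. Treat for five or six days, refreshing medium and drug on day three, because polyamine pools take a few divisions to run down.

Fix in methanol for 10 minutes, stain with 0.1% crystal violet for 20 minutes, rinse gently and dry. Dissolve in 100 µL of 10% acetic acid and read at 590 nm, subtracting cell-free stained wells. Use the baseline to correct for growth rate, or slow lines will look falsely resistant.

Include a rescue with about 10 µM spermidine to show that the effect is on target. Add 1 mM aminoguanidine to those wells and their controls, since amine oxidase in bovine serum turns spermidine into toxic products.

Resazurin is the better choice if a line washes off easily. Counts are best if the drug changes cell size, so end one run on a Friday and check a few doses by counting Hoechst-stained nuclei.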